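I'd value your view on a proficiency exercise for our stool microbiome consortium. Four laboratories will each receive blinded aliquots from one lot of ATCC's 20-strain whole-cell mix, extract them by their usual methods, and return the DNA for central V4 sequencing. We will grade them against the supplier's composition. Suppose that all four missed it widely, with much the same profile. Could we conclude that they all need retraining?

Everyone in this exercise is marked from one answer key. When independent candidates give the same wrong answer, they may share a fault, but the key may also be a poor description of what can be measured. Adding more candidates won't distinguish those explanations.

Your key is the ATCC label, and competent extraction can miss it badly. Bacillus, nominally about 6% of reads, can exceed 30%, which shrinks the other shares and makes the whole profile look wrong. The reason remains unknown. You might make four laboratories abandon perfectly serviceable methods.

You couldn't conclude that retraining was needed, since the miss may be peculiar to that mock. Send each site a second whole-cell mock from an unrelated supplier, ideally one resembling stool, and ask for at least duplicate extractions of both. Include a matching DNA standard to test your central sequencing, although it can't tell poor extraction from unusual cells. A site that misses both mocks while others pass has something to fix. Where all sites recover one and severely distort the other in the same direction, describe the distortion in your report and give that mock no weight in the grades.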